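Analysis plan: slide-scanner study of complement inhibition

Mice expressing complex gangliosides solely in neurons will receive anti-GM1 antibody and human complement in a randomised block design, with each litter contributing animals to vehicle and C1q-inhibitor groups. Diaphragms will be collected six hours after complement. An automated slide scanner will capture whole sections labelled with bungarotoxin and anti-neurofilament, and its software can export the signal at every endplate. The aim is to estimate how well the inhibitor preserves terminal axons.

The primary outcome will be each animal's percentage of terminals with normal shape. In this model, damaged neurofilament frequently persists as stained fragments at six hours, and signal measurement can overlook protection. This is known for one software method, so we will treat it as a risk for the scanner too.

Criteria will be locked before any treatment comparison. Continuous, distinct branches will count as normal, and fragmented or absent staining as abnormal, regardless of intensity. A blinded reader will classify at least 100 endplates per animal, located by bungarotoxin alone. The percentages will be compared with mice as replicates and litter as the block, alongside antibody exposure, complement deposition and breathing.

To assess the scanner, injured and uninjured muscle will be stained and scanned together without saturation. Terminals classified blind as normal, fragmented or absent will then be measured by the software. Frequent fragmentation in uninjured tissue will prompt revision of the preparation or criteria first. We will report automated neurofilament values as evidence of protection only if they clearly distinguish both damaged classes from normal terminals.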